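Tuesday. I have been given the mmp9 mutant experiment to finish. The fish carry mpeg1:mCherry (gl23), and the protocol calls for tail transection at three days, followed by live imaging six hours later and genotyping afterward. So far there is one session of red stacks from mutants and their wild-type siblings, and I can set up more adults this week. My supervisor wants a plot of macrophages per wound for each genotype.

A quick plot of red cells would overstate macrophages and might blame the wrong cell type for any difference. Some neutrophils express mCherry in gl23, and I would be sampling at the height of their influx. Suppose a wound held 15 macrophages and 5 red neutrophils. I would write down 20, and a mutant that merely failed to recruit those neutrophils would seem to have lost a quarter of its macrophages.

So I need mpx:GFP (i114) in this background, even though the breeding will cost time and nobody asked about neutrophils. I will pick larvae showing both colors, keeping single-color siblings to establish cutoffs and reveal leakage between channels.

At the microscope, I will take both channels from one surface of the tail to the other. My counting box will always run from where the caudal vascular loop ends to the amputation plane.

Scoring has to happen plane by plane, before I know the genotypes. I will keep three columns: R for red alone, G for green alone, and D for both colors spread evenly within one cell boundary. Two cells lying on top of each other get separate entries. Green confined to inclusions suggests a meal, so that red cell goes under R.

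The requested plot will show R per larva, with a companion plot of G + D for neutrophils. For each genotype I will note D/(R + G + D), plus D/R to show how inflated the simple count would have been. I anticipate something near 15% for the first fraction in wild types, but that expectation has a narrow basis and the mutant could differ. It cannot rescue the existing stacks.

I will also film a few fish to see whether my D cells have the round shape and fast, direct movement of neutrophils. Any convincing macrophage phenotype then gets checked with a csf1r reporter, ignoring its pigment cells.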